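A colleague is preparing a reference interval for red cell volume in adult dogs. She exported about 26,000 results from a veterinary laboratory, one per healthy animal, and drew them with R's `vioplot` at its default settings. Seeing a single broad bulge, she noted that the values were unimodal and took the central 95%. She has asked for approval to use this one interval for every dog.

Approval should wait, because the bulge does not establish one mode. Default `vioplot` can merge two equal groups about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of results, probably by oversmoothing. A pooled interval could then pass values that are abnormal for a dog's own group.

She should run `diptest::dip.test(x)`, first checking that the export is not heavily rounded, which distorts the test. A small p-value is evidence against unimodality whatever the violin shows. She should then replot with `DataVisualizations::MDplot` and a finely binned histogram. If both show two peaks, she should look for an explanation, such as breed or analyser, before pooling.

If nothing appears, she should simulate one group, and two groups 2 to 3 SD apart, at her sample size, repeating the test about 100 times per setting. Her report can then say "no evidence of multimodality" and give the functions used and the detectable separation. Unequal groups generally need wider separation, and equal Gaussian groups under 2 SD apart have only one peak anyway.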